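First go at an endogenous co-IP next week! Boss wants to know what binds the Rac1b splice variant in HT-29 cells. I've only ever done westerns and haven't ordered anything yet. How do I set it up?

I'd immunoprecipitate with a Rac1b-specific antibody and identify partners by mass spectrometry, using next week as a western pilot. The antibody is the crucial purchase. Rac1b differs from Rac1 only by a 19-residue insert, and HT-29 cells express both, so a general Rac1 antibody won't separate their partners.

1. Order an antibody against the insert, ideally with published IP data, plus matched IgG, protein A/G magnetic beads, inhibitors, and Rac1b-specific siRNA. Get a conformation-specific secondary too, because Rac1b runs close to the 25 kDa light chain.
2. Grow one or two 10 cm dishes per IP to about 80% confluence.
3. Lyse on ice for 20 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40, 5 mM magnesium chloride and 5% glycerol, with protease and phosphatase inhibitors. Avoid RIPA, which disrupts complexes, and EDTA, which strips the magnesium needed for nucleotide binding.
4. Spin at 14,000 g for 10 minutes at 4°C and save 5% as input.
5. Rotate 1 to 2 mg of fresh lysate with 2 to 5 µg antibody or IgG for two hours at 4°C, then add 25 µl beads for another hour.
6. Save the unbound fraction, wash four times in cold lysis buffer, and heat in 30 µl sample buffer.
7. Blot input, unbound and eluate on a 12 to 15% gel. You want Rac1b enriched over IgG and reduced in the unbound fraction. A general Rac1 blot shows whether the slightly smaller Rac1 came along.

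Once that works, talk to your MS facility before scaling up, and prepare three or four biological replicates. Include Rac1b knockdown cells, which reveal antibody cross-reactivity that IgG misses. If your boss has candidates in mind, just blot for those.

The antibody could block partners that bind near the insert. If capture or partner recovery is poor, use modestly expressed, N-terminally tagged Rac1b alongside tagged Rac1, or TurboID for transient interactions.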